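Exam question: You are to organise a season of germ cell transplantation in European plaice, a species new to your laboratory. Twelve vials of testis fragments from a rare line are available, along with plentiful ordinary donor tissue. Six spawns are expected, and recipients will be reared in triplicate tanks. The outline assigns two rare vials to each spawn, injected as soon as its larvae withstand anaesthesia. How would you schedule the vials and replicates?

Model answer: Every replicate in the outline inherits one untested choice, the age of the host. Replication measures scatter around the result of that choice, and cannot reveal that another would be much better. This matters in developing animals, where the ability to receive a graft may rise and fall within days, probably because the target tissue is accessible for only a while.

If plaice become most receptive some time after they first tolerate anaesthesia, all six spawns will give consistently low yields. The agreement will look reassuring, and the rare tissue will be gone.

There is reason to suspect this from another flatfish. Senegalese sole should be injected when metamorphosis begins, about ten days after hatching at 22 °C. Roughly a quarter then incorporate cells, more than twice the share among the youngest injectable larvae or among older ones. The evidence is limited, and it supplies neither a date nor a rate for plaice.

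I would therefore give the first three spawns ordinary tissue, injecting separate batches before metamorphosis, as it starts and once it is complete. Each would have replicate tanks and uninjected siblings, with incorporation and survival scored separately at three weeks. The rare vials would stay frozen until those counts were in, and then go into later spawns at the best stage, identified by daily inspection.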